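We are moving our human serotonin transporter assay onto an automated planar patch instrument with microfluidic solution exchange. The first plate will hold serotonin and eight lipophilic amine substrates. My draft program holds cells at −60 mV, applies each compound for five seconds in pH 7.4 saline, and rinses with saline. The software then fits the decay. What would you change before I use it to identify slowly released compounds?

Make all external solutions pH 5.5 from the first plate, serotonin included, so that less neutral amine loads the cells. Some can still seep back out and rebind, prolonging the current during a saline rinse. Therefore, program a direct change from substrate, at five to ten times Km, into 100 µM cocaine, and verify exchange within 100 ms. Cocaine prevents rebinding, so an apparently slow compound may become indistinguishable from identically treated serotonin. Flag only those that stay slow. Other laboratories report mixed results, so validate this with paired saline and cocaine rinses.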